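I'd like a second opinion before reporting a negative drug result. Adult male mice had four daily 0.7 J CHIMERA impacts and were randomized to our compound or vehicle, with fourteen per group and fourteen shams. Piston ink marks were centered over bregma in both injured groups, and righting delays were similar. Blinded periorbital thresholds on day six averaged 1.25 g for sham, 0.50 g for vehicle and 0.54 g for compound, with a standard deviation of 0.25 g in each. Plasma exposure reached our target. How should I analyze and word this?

You can analyze this as an ordinary treatment comparison. A null result in this model becomes suspect when impacts land forward of bregma, since mice can be slow to right yet have no allodynia for a drug to relieve. Your marks were over bregma in both arms, and vehicle thresholds sit well below sham, so that concern does not apply.

Fit a one-way model with the mouse as the unit, and report vehicle minus sham and compound minus vehicle. Inspect the residuals, and use log thresholds if they are strongly skewed.

From your summary, the treatment difference is 0.04 g. Its standard error is 0.25 × √(2/14), or about 0.094 g, giving a 95% confidence interval of roughly −0.15 to 0.23 g. The injury deficit is 0.75 g, so the upper limit corresponds to reversing about a third of it.

Plot the individual animals and write that the compound did not detectably reduce periorbital allodynia at this dose and time, although a modest benefit remains possible. You can report this without another cohort.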